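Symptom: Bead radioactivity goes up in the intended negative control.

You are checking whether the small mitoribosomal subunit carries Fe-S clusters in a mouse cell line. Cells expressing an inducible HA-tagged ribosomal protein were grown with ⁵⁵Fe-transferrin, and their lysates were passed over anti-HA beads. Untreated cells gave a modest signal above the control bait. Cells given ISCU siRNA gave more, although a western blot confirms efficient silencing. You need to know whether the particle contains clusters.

Likely cause: Silencing a core assembly factor makes cells sense iron shortage. They draw in more ⁵⁵Fe, and mitochondrial deposits probably sediment with the beads. Your result is fully compatible with real clusters.

Check: Count the lysate and control-bait beads with and without ISCU siRNA. Increases point to iron overload. Do this yourself, because the effect is sparsely documented and not every laboratory sees it.

Fix: Switch the siRNA target to the ribosomal proteins that hold the clusters, making sure that no site is left out. Your HA-tagged protein must not be one of them. Give two transfections three days apart, add label with the second, induce the bait a day later, and harvest two days after that. Accept the run only if lysate counts per milligram match across treatments. Bead counts divided by input protein should then drop toward the control bait if binding is specific. Probe the eluates for bait and other ribosomal proteins, as disrupted assembly can contribute to the drop.

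Avoid: Do not rely on subtracting ISCU-depleted control beads, which is an unvalidated correction. A known Fe-S protein offers no guarantee either, since its pull-down may also be contaminated.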